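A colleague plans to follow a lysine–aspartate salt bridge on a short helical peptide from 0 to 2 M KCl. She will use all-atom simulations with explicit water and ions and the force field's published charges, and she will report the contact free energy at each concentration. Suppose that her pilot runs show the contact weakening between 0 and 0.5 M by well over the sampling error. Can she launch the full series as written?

She can. The reason a reviewer might pause comes from a coarse-grained description of full-length FUS, the HPS model with added cation–π attraction. There, the critical temperature is statistically the same with or without the Coulomb term, and twice the term makes little difference, even though intermediate salt dissolves the real condensates. Salt work on that system starts from a low-salt reference with the Coulomb term multiplied by four, which lifts the critical temperature by about 4%.

Her calculation differs in the respect that matters. Its water molecules and ions are present as particles, so screening arises from their rearrangement, and there is no Debye–Hückel term to reweight. The quantity she will report also responds to salt already, with ordinary charges. An empirical multiplier taken from a model with one bead per residue would have nothing to repair, and it would upset the balance between ion pairing and hydration in her force field.

The review approves the plan. She should keep the published charges and run every concentration through to 2 M.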